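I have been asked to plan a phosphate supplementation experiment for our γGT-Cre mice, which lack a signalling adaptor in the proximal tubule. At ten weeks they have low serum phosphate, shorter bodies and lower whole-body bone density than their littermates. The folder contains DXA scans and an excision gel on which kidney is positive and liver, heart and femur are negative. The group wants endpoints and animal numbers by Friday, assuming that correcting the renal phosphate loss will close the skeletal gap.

Body length and whole-body density both include the spine, and γGT-Cre can recombine there while long bone tests negative. Vertebrae come from somites, spinal cord from neural tube, and limb bones from lateral plate mesoderm. Brief embryonic activity in one lineage leaves a permanent deletion that our femur lane could miss.

If some of the gap comes from malformed vertebrae, phosphate is unlikely to close it, and sizing the experiment on the whole gap would leave it underpowered. I need to establish what could plausibly be rescued.

1. Above all, I will run excision PCR on lumbosacral spine separately from kidney cortex and long bone, separating cord from vertebrae where possible. I will add tail vertebrae, intestine and endocrine organs.
2. I will test several mice, including any with deformities, and screen for germline deletion in ear, since a tail band could be regional.
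3. I will score tails from birth and radiograph even normal-looking mice, tallying wedging and fusion by genotype.
4. I will reanalyse limbs separately. Deformed vertebrae can push projected density either way, so I cannot simply subtract a correction.
5. If the spine is positive, I will locate the cells with a reporter in embryos and adults and check whether they express our adaptor.
6. I will propose an independent or adult-induced proximal tubule driver to see whether the defects persist at comparable phosphate wasting. Any null/flox cross will need Cre-negative null/flox controls.

The evidence for spinal activity rests on one floxed gene and bulk tissue, so our cross may be unaffected. Renal and local effects could also coexist. Friday's provisional numbers will therefore use the differences and variability in femur length and density, with phosphate and hormone measurements as support. Body length and whole-body density will stay off the primary endpoint list until I have examined the spines.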